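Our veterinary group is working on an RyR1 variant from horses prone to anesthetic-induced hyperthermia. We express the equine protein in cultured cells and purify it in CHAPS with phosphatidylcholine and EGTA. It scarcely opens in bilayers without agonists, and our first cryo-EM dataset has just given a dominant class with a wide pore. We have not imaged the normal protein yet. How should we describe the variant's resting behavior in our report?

Most people would first quote the open particle fraction as a resting leak. However, CHAPS with lipid can apparently tip a sensitized receptor open even though it stays shut in a membrane. Image normal equine RyR1 with identical detergent, buffer, grids and processing. Also record both proteins with 2 mM ATP at 40 nM free calcium, which reveals differences that resting traces hide. If the variant ranks higher in both experiments, report that it opens more readily, without claiming that it is open in resting muscle. Detergent remains a probable, unproven cause.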